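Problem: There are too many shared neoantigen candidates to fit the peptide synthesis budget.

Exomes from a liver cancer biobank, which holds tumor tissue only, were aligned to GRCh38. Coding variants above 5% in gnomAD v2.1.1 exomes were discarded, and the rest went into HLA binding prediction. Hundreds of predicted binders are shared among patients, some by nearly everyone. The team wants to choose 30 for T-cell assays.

Likely cause: Sharing by nearly everyone, after filtering against one old release, suggests inherited alleles that the annotation lacks. Even a majority allele passes a frequency filter if it has no entry. Tightening the binding threshold will not help, because normal self peptides also bind HLA.

Remedy: Rebuild the input before ranking peptides.

1. Attach current ancestry-matched frequencies to normalized calls. Never convert blanks to zero.
2. Discard variants exceeding 5% anywhere among gnomAD exomes, gnomAD genomes, ExAC, 1000 Genomes and local panels.
3. Compare exome releases on unchanged calls using 100 × (new removed − old removed) / old removed. An increase of around a quarter is plausible, but is not established for every pipeline.
4. Screen the shortlist against a further local resource, and flag variants for which over half the carriers show 40–60% variant reads.
5. Review discarded targets of interest, including database quality flags and allele numbers, since true mutations can be lost.

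Rerun the prediction, and treat the chosen targets as unconfirmed until matched normal tissue is tested.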